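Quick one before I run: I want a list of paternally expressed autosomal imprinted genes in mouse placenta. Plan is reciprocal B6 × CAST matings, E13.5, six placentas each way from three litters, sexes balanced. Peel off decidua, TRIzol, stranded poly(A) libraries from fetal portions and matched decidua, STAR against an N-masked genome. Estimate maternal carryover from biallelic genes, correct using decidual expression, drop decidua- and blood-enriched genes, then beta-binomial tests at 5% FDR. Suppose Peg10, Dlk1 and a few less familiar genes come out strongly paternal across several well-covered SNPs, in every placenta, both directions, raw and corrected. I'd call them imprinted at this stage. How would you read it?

Allele-specific expression analysis assumes that the RNA comes from one individual. Placenta breaks that assumption, because maternal blood and decidual cells remain even after careful peeling. The direction of the error matters, however. An inbred mother contributes only the allele that the fetus inherited from her, so carryover can mimic maternal expression or conceal paternal expression, but cannot plausibly create a strong paternal excess. Overcorrection could create one, yet these genes are already strongly paternal in the raw counts.

Strain effects are the next possibility. Regulatory differences between B6 and CAST, or reference bias remaining after N-masking, would favour the same strain in both crosses. Here the favoured strain switches with the father. A miscalled SNP is similarly unconvincing when several well-covered sites agree, and stranded libraries largely prevent confusion with overlapping antisense transcripts.

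The placenta also grows in clonal patches, so random monoallelic expression could skew an individual sample. It would be very unlikely to select the paternal allele in all twelve placentas across independent litters. Preferential silencing of the paternal X does not explain autosomal calls. Recovery of Peg10 and Dlk1, both expected to be paternal, supports the parental labels being the right way round.

The remaining limitations concern completeness. Dropping genes enriched in decidua or blood may discard some true positives, genes without informative SNPs cannot be assessed, and imprinting confined to one cell type may be diluted in bulk tissue. None of these undermines the genes that passed.

The proposed reading holds, and the work should go ahead as planned. Genes meeting these criteria, including the unfamiliar ones, can be called paternally expressed imprinted genes in E13.5 placenta from these crosses with high confidence. The risk that an artefact produced this pattern is low.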